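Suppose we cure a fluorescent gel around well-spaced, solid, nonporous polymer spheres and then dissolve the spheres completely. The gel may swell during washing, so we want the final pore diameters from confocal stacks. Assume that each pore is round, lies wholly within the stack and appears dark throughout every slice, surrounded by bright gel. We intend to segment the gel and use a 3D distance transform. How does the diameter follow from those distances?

Begin with how a pore forms. A solid sphere excludes the precursor from its whole volume, so gel cures only around it. Dissolving the sphere leaves a cavity with a single boundary.

Let that cavity have radius R. A point at distance r from its centre lies R − r from the nearest gel, and this is the value the transform assigns. The value peaks at r = 0, where it equals R. Twice the peak is therefore the diameter, D = 2R.

The argument would fail if matrix lay inside the cavity, as can happen when a demixing blend traps droplets. A central droplet of radius a makes the distance the smaller of R − r and r − a. The peak becomes (R − a)/2, giving at most half the true diameter.

Here the nonporous spheres admit no precursor, and the cavities are empty in every slice. The pore wall is the only surface available. Run the ordinary transform with calibrated voxel spacing, and report twice the maximum in each cavity.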